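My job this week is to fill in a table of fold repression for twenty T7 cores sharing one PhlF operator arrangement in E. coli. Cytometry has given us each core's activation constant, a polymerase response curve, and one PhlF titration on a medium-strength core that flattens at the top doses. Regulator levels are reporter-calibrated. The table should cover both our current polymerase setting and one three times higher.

The denominators will decide this table. Plain competition sends every repressed core to background β, flattering the strong ones. Actually, a leak remains that more PhlF cannot remove, proportional to x = T/K_A, polymerase level over activation constant.

After confirming that PhlF still rises along the plateau, I will calculate δ = (floor − β)/x. I will predict with G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, fitting maximum α and exponent m without repressor, then sharing K_R, n and δ across cores as PhlF level R varies. Tripling polymerase should triple the leak. Evidence across polymerase levels is thinner, so I will measure one such floor.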